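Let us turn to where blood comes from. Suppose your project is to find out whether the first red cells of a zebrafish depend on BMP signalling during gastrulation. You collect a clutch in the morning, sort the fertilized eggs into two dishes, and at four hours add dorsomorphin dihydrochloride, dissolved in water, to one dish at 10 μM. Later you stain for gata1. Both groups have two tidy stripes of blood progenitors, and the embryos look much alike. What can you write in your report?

You can say very little about blood yet, because you have no sign that you inhibited BMP. Those embryos were still in their chorions. We tend to assume that small molecules slip straight through, but this salt, at this dose and age, is reported to work far less well with the chorion on.

So take it off first, from the controls too. At three hours, swirl the eggs in 0.5 mg/mL pronase, stop when the first chorions collapse, and wash three times in E3. Keep the embryos under liquid on thin agarose, since they tear on plastic. At sphere stage, give them the same 10 μM, or water, and leave them in the dark at 28°C. You should get moderate dorsalization, with elongated embryos at early somite stages. Once you see that, your gata1 stain is worth reading.

Why not just add more drug? You would invite off-target effects. And how sure are we about the chorion? The observation is unquantified and the mechanism untested, so try intact and naked siblings side by side, each with and without drug.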